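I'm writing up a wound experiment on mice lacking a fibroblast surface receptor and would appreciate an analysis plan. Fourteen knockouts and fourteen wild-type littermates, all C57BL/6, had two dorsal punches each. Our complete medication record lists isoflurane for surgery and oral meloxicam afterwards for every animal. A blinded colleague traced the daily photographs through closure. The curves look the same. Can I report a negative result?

Estimate the early genotype difference and its confidence interval, using one value per mouse. That interval determines how strong a negative result you have, and your existing data are suitable for calculating it.

Overlap would be harder to interpret had bupivacaine been injected at the wounds, because it can slow early healing and erase a wild-type lead. Labs have had mixed results on that point, so those who use it should check with a saline comparison. Your record contains only isoflurane and oral meloxicam. With no local anaesthetic involved, you can proceed normally.

1. Decide how large a difference would matter biologically, and write down your reason before running the statistics.
2. Divide every wound's daily area by its own day 0 area to obtain f(t).
3. Average the two wounds within each animal. Your sample size is fourteen per genotype.
4. Add [f(t) + f(t+1)]/2 over the five intervals between days 0 and 5. A larger total means slower early closure.
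5. Subtract the wild-type mean from the knockout mean and obtain a 95% Welch interval. If surgery was spread across sessions, use a linear model that includes session.
6. Present the full curves and closure days as secondary outcomes, since a shared finishing day says little about the first few days.
7. Compare the interval with your threshold. If it excludes meaningful differences in both directions, report that receptor loss had no appreciable effect on early closure under these conditions. If it includes both zero and a meaningful effect, say that none was detected but the estimate is imprecise.

Give the strain, sex, wound size and drug regimen in the paper, including meloxicam, as systemic analgesics can influence healing. With a tight interval around zero, you can submit this as a negative result in C57BL/6 mice.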